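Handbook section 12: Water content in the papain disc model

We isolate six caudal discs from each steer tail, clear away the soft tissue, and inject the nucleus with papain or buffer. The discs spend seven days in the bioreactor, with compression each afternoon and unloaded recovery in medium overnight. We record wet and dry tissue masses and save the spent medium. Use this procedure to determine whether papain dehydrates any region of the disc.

1. **Randomize two discs per tail to day 0, two to buffer and two to papain.** This step matters most. Cultured control outer annulus can become wetter than fresh tissue, so comparison with buffer alone can make normally hydrated papain discs seem dry.

2. **Sample day 0 discs on dissection day, using the same wash for all groups.** Washing can itself add water.

3. **Record an equivalence margin before seeing data.** A nonsignificant difference does not establish a match.

4. **Harvest all cultured discs in the morning.** Hydration varies through the loading cycle, and this timing captures overnight recovery.

5. **Cut about 50 mg each of outer annulus, inner annulus and nucleus.** Pooling could hide swelling confined to the outer region.

6. **Weigh immediately and lyophilize to constant mass.** Evaporation and incomplete drying both lower the result. Water (%) equals 100 × (wet − dry)/wet and includes bound and free water.

7. **Estimate buffer minus day 0, papain minus day 0, and papain minus buffer by region.** The first two identify which group changed. Account for tail and adjust confidence intervals for multiple comparisons.

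8. **Interpret any gap against day 0.** Papain below day 0 supports dehydration. If buffer is also above day 0, report both changes. If buffer is above day 0 and the papain minus day 0 interval lies within your margin, report an absence of culture swelling in treated tissue. Its cause is unknown, so do not claim protection.

9. **Measure glycosaminoglycan in dried tissue and medium.** This verifies digestion, because a nucleus can lose about half its glycosaminoglycan and barely change in hydration.

Support for the swelling effect is thin, and other labs report mixed results. Pilot fresh against buffer discs to gauge it and set your sample size. Repeat the pilot whenever confinement, loading or osmolarity changes.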